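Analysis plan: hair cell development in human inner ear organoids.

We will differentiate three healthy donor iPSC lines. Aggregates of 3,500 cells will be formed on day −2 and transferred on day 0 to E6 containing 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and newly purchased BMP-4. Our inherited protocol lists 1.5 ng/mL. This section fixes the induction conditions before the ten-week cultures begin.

The BMP-4 dose will be selected from tissue response. The inherited figure describes another preparation, and requirements reportedly differ up to sixteenfold between preparations, so testing only nearby doses could miss entirely.

One line will receive 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. About ten aggregates per dose will be photographed in brightfield on day 3, before increasing density can hide the outer epithelium. Its thickness will be measured at three positions, averaged within each aggregate, and then averaged within each dose.

We will adopt the dose whose mean lies closest to 36 µm. Given a standard deviation of about 6 µm, 30 to 42 µm will serve as a working band, although it is not a validated cutoff. Area and circularity will be excluded because they respond inconsistently across lines.

The dose should transfer to the other two lines with this lot, and will be confirmed beside its neighbors. Because other laboratories report mixed results, we will verify the selection around day 21 by staining vesicles for CDH1, TFAP2A, SOX10, SOX2 and SIX1.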